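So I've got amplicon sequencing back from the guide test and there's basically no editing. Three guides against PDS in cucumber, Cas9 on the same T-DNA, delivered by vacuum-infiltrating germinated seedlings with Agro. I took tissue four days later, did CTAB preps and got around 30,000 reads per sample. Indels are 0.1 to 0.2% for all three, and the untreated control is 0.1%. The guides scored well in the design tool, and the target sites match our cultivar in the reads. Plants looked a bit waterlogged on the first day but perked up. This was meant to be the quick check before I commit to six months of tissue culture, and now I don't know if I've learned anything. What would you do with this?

I wouldn't drop the guides, or start the six months yet. Your result is background, but three guides failing together points to something they share, and my best bet is poor delivery. Seedling infiltration can reach very few cucumber cells, and the rest dilute the signal. If 1% of cells received T-DNA and 10% of their alleles were edited, you'd get just 0.1%. The brief waterlogging is normal, and only shows that liquid went in.

Which tissue you took matters too. In some seedlings, Agrobacterium tumefaciens gives expression mainly in the cotyledons, even when the root is the wounded part, so root or whole-seedling preps could miss or dilute edits. Cucumber may differ, so check whole seedlings with a reporter before choosing what to harvest.

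Next on my list is the construct, either weak Cas9 expression or a faulty guide cassette. Get the whole plasmid sequenced, and check that the promoters suit dicot vegetative tissue and that each target has its PAM in the genome but not in the spacer. Four days is also early, which would compound any of these problems. Meanwhile, look at your existing reads for deletions around 3 bp upstream of the PAM that are absent from the control, and make sure the pipeline isn't discarding them.

I'd repeat once with a visible reporter, such as intron-containing GFP or RUBY, ideally on the same T-DNA, though co-infiltration will do for a start. Use OD600 around 0.5 with 200 µM acetosyringone, cut out the expressing patches at about seven days, and sequence those alongside untreated tissue. Add a proven guide if you can get one. Little reporter means delivery is the problem, while strong reporter without edits points to Cas9 or the guides. Don't rely on bleaching, as scattered edited cells won't show.

If delivery stays poor, switch to hairy roots, using Agrobacterium rhizogenes K599 on cotyledon explants. In about three to four weeks you can genotype 10 to 20 independent reporter-positive roots per guide. With six months at stake, I'd start those in parallel. Protoplasts are quicker if someone nearby already has them working.

I'd commit once a guide gives reproducible indels of a few percent in enriched tissue, or clear edits in a good share of independent roots.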